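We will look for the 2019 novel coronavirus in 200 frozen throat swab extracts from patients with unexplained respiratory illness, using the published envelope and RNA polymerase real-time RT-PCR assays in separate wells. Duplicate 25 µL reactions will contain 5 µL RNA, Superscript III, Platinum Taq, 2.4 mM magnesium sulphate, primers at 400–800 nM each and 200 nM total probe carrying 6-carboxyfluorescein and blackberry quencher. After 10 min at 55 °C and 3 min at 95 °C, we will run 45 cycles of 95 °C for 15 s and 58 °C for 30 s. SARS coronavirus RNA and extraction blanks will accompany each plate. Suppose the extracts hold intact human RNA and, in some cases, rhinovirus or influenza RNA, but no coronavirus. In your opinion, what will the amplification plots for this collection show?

Let's count what is in a well. We have 10–20 pmol of each primer and 5 pmol of probe, or about three trillion probe molecules. To cross threshold, we need to cleave very roughly one percent of them. Forty-five cycles can achieve that from a few templates, but only if the product both amplifies and binds the probe.

Could the oligonucleotides make such a product among themselves? They are abundant, and reverse transcription gives them ten minutes with an active enzyme, so some primer dimer may form. However, ordinary dimers lack the probe site, so they consume primers without separating fluorescein from its quencher. The probe's blocked 3′ end also prevents it from priming. Spontaneous probe breakdown over roughly an hour should give slight drift at most.

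Human, rhinovirus and influenza RNA face the same obstacle. Even at nanogram amounts, they offer no suitably spaced pair of primer sites with a probe site between them.

We should therefore see flat, subthreshold traces in both assays for the 200 extracts and the blanks, with sigmoid curves for the SARS RNA controls. Among 800 sample wells, an occasional late stray signal would merit a retest, but we expect the collection to be negative.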